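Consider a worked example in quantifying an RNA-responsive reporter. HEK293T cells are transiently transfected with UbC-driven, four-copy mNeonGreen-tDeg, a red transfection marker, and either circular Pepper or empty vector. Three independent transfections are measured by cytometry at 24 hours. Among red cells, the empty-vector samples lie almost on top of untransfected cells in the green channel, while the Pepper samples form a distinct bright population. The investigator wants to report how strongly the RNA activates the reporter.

Most people would begin by dividing one mean fluorescence by the other, and here that is the right analysis.

The ratio can understate what the switch is capable of when reporter synthesis outruns degradation. Unbound protein then accumulates, and cells glow without Pepper. In transiently transfected HEK293T cells, even the moderate EFS promoter can apparently cause this, reducing activation to roughly twofold and calling for a weaker promoter. At the other extreme, too little expression limits the signal.

In this example, transfected cells lacking Pepper are almost as dark as untransfected cells, and those with Pepper are easily detected. Expression is already within the useful window, so there is no reason to reclone or lower the DNA dose.

Apply the same red gate to all transfected samples. For each independent transfection, calculate activation as mean green fluorescence with Pepper divided by mean green fluorescence with empty vector. Report the three ratios, their average and their spread. State whether autofluorescence was subtracted, because subtraction raises the ratio, especially with so dark a control. The result applies to these cells at this readout time.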